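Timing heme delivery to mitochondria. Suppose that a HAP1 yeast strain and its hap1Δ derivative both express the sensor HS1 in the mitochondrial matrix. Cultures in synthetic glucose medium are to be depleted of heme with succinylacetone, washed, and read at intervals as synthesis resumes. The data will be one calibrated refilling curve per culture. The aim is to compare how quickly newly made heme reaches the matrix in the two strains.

Compare the HS1 refilling curves directly, using the same depletion and sampling schedule for both strains. Hap1 status causes trouble when a resting baseline is borrowed from another strain. The moderate-affinity sensor HS1-M7A, about 20-60% occupied in Hap1-defective S288C, is often nearly empty with functional Hap1 and then has little room to report a decrease. This experiment instead follows new heme into the matrix from a depleted start, and Hap1 loss does not change delivery to that compartment. Keep HS1 and run the usual time course.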